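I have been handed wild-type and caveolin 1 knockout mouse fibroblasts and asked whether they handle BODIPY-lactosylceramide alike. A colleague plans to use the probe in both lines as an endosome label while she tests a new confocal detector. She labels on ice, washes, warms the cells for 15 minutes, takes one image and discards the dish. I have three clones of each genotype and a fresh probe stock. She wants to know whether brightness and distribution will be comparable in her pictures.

Caveolin knockouts and a glycosphingolipid make me wonder whether I need a long incubation. Cells without caveolae can divert this lipid to lysosomes, but that emerges after sustained excess, such as 5 µM for 3 hours at 37 °C followed by a 1-hour chase. Caveolae bud slowly, and other routes probably dominate early uptake. If she were asking whether caveolae affect sorting, a short experiment could give a false negative.

Her dishes, though, get one cold pulse and are discarded after 15 minutes. They never experience hours of lipid excess, and she is drawing no conclusion about later sorting. The ordinary short assay reproduces exactly what she will do, so I will use it.

1. I will plate all six clones at the same density, including unlabeled dishes for background.
2. I will chill the cells and bind albumin-complexed probe on ice, using her concentration and labeling time, then wash in cold medium.
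3. I will keep one set cold and measure its fluorescence to compare how much probe each line incorporates.
4. I will warm the other set to 37 °C for 15 minutes, staggering the dishes so that each is imaged on time.
5. I will image live with fixed settings and no saturated pixels, then record background-corrected intensity and the distribution of puncta for each cell.
6. I will summarize by clone and compare any genotype difference with the spread among clones of the same genotype.

I expect similar brightness and similar patterns. Results on caveolae and lipid traffic are mixed between labs, however, so I will check that expectation against these dishes before giving her an answer. If the lines match, I will tell her that the label is comparable under her 15-minute conditions and that she can go ahead.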